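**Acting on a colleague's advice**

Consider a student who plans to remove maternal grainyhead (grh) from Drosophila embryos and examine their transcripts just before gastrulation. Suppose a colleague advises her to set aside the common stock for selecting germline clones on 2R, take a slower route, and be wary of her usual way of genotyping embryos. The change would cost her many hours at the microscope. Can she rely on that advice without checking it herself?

She can rely on the change of route. The common 2R FRT ovoD chromosome and a grh allele form a lethal zygotic combination, which eliminates the females she needs. Clones made over FRT42D GFP do work. The cause of the lethality is unsettled, but her choice does not depend on it.

She should induce FLP in FRT42D grh/FRT42D GFP females, using a GFP that is deposited in eggs, and supply males with no GFP. Embryos without fluorescence, picked out before fixation, come from mutant clones. An independent 2R ovoD insertion might behave differently, but she would need a cross showing that it survives over grh before adopting it.

The genotyping advice rests on a less certain observation, and here she needs a control. Without maternal grh, far fewer embryos seem to display a paternal ftz-lacZ balancer's stripes than should inherit it. She should stain equally aged fluorescent and nonfluorescent siblings alongside each other. Her plan, then, is to build the GFP stock now and assign zygotic genotypes only if roughly half of both groups show stripes.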